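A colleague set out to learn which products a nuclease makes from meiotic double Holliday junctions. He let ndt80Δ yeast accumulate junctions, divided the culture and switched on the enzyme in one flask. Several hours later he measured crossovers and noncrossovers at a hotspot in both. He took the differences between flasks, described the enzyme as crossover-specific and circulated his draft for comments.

Subtracting an uninduced control is the customary approach, but it fails if induction changes the background. Arrested cells continue to form double-strand breaks, many of which mature into noncrossovers. The nuclease probably cleaves their early intermediates, so its own noncrossovers replace ones that would have arisen anyway and disappear in the subtraction. This explanation is an inference, but he can test his claim directly.

He should repeat the work with Rec104 tagged for anchor-away, leaving recombination undisturbed until about 80–85% of cells are fully synapsed. Rapamycin at 1 µg/mL will then cut off fresh breaks. The essential step is to wait, usually about an hour, until background product formation has ended. A flask receiving rapamycin alone should hold steady for junctions and both products. Otherwise, he should check depletion and postpone induction.

He can then take a baseline sample, induce for four hours and divide the crossovers gained by the noncrossovers gained within that flask. If the answer is close to one, the claim of specificity should come out of the draft.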